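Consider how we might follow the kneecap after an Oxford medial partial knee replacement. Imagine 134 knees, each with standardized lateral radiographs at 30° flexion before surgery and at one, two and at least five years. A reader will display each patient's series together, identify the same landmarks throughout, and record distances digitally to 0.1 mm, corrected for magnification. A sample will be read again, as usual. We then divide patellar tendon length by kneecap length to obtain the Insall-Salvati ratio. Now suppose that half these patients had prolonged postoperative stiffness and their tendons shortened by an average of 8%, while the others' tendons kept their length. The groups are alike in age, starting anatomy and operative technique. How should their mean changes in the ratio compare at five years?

I first want to check what the Insall-Salvati ratio relies on. It was devised for native knees, and it assumes a taut tendon, a recognisable tibial attachment and a kneecap whose length is a stable ruler. An Oxford medial replacement leaves the patella unresurfaced and the tibial tubercle intact. Any change in the joint line does not enter this ratio, since neither length is measured from it. At 30° the tendon should be taut enough, and even stiff knees can usually reach that angle.

I do wonder about the ruler, because these are arthritic patellae. Osteophytes at the poles can be trimmed at surgery or grow afterwards, changing the apparent kneecap length and the tendon's starting point. An extra millimetre on a roughly 43 mm patella would lower the ratio by about 2%, or up to twice that if it also encroached on the measured tendon. That could shift both groups a little. To erase the contrast, though, the groups would have to differ systematically by roughly 2–3 mm of bone, with the extra growth in the knees that were not stiff. Similar anatomy and surgery give me no reason to expect that, and viewing each series together helps the reader keep to the same landmarks.

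I also consider whether the shortening could be lost in uncertainty about the tibial insertion. Eight percent of a roughly 45 mm tendon is about 3.6 mm. Landmark errors of a millimetre or two can blur an individual result, but are small in the mean of about 67 knees.

I therefore expect the stiff group's mean ratio to fall by about 8%, or roughly 0.08 from a starting value near 1.0, while the other group's stays approximately unchanged. The difference in mean change should be about 0.08 and clearly detectable at five years, even though many shortened tendons will still give ratios within the normal range.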